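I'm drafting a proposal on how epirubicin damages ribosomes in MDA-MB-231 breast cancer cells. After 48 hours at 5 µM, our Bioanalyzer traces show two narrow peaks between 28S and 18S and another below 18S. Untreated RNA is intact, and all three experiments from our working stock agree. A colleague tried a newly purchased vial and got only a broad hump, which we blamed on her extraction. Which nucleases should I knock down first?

Hold the knockdowns until you have a Mycoplasma result. Your colleague's hump is what chemotherapy typically produces in clean cells, and infection can convert it into narrow peaks. Three experiments from one stock would all carry the same contaminant, even with normal untreated traces.

Send material from the cultures behind both sets of traces for Mycoplasma PCR. For now, your draft should say that the peaks may reflect contamination.

If yours are positive, repeat the treatment using the new vial, provided it tests negative, or cells you have cured and retested. Include several doses and times, extracting untreated cells in the same batch. Peaks giving way to a hump would implicate infection. A hump that grows with exposure beside intact controls would also argue against faulty extraction. Score it as total abnormal area, hump included, divided by the summed 28S and 18S areas, relative to matched controls.

How widely infection has this effect is unsettled, and apoptosis can also generate distinct fragments. Knockdowns become worthwhile if verified clean cells retain your peaks.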